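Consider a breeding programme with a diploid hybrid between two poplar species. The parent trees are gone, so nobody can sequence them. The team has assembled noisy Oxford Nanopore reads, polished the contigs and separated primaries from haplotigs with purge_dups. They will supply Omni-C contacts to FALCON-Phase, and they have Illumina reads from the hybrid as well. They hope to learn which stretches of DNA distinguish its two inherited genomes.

Changing the sequencer or the contact library does not protect you from what happens before any contacts are mapped. FALCON-Phase places a haplotig by alignment and, by default, keeps only that span. Two species' chromosomes often differ structurally, so unmatched tips may hold precisely the DNA of interest. Many megabases can disappear.

The remedy is to let alignment decide where a haplotig goes while keeping all of it. In the placement script, replace the haplotig's aligned start with zero and its aligned end with its total length. Then place and mince afresh.

How do you know it worked? First, the pieces should sum to nearly the input, once unplaced haplotigs are accounted for. Second, Merqury should find scarcely more heterozygous read k-mers missing from the combined phases than from the starting assembly.

For the comparison itself, align unzip-style haplotigs against phased primaries. Pseudohaplotypes would show false identity wherever primary sequence was copied across.

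This fix is not widely validated, so measure the default loss first and check important tips against long reads. Assemblers that phase within their graph do not need it.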